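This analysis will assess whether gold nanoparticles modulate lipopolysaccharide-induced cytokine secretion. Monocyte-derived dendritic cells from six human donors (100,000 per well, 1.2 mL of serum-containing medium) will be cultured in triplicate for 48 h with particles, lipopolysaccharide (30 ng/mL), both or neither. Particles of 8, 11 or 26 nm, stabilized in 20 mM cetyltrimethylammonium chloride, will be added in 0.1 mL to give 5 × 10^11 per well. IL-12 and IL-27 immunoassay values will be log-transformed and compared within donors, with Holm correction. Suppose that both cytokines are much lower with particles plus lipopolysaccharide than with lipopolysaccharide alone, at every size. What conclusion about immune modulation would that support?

Let's start with what this assay was built for: soluble stimuli and drugs in vehicles that cells tolerate. Reading less cytokine as modulation assumes that comparable numbers of living cells remain to secrete it, and that the particles are the only active thing we added. Does this preparation meet those assumptions?

We put 0.1 mL of 20 mM cetyltrimethylammonium chloride into 1.2 mL, giving about 1.7 mM, or roughly 0.5 mg/mL. This is a cationic detergent that typically damages mammalian cells at micromolar to tens of micromolar concentrations. We are above that by roughly a hundredfold, in the range used to dissolve membranes.

Could binding rescue us? We would need to remove around 99% of the detergent. Each well receives 2 µmol, while even the 26 nm particles, with about 10 cm² of surface, can hold only roughly ten nanomoles. Serum albumin binds some, but at a typical 10% serum we have only tens of micromolar albumin, and it cannot plausibly neutralize this load. We should expect the cells to die well before they make much IL-12 or IL-27.

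The detergent could also complex lipopolysaccharide or disturb the immunoassay, but we hardly need those explanations once the cells are lysed. Every size brings the same detergent dose, which explains why every size gives the same drop. Particle-only wells won't warn us, because dead and unstimulated cells both secrete little.

So we could draw no conclusion about immune modulation by gold. The likeliest reading is detergent killing, however significant the comparisons are. We should exchange the coating for something tolerated, such as thiolated PEG, and remove free surfactant, or use citrate-stabilized particles. Then we repeat with viable cell counts and a matched particle-free supernatant control. Testing 1.7 mM surfactant plus lipopolysaccharide without gold should reproduce the original suppression.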